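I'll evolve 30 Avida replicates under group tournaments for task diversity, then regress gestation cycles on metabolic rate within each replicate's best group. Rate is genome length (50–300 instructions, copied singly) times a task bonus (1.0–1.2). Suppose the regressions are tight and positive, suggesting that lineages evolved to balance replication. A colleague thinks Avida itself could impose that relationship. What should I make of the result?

Your colleague is right. Tight positive regressions are expected from this setup alone, so they are not evidence that lineages evolved to balance replication.

Genome length sits on both axes. Metabolic rate is length times the bonus, and gestation takes roughly length times the cycles spent per copied instruction, plus some overhead, because instructions are copied one at a time. Could the bonus loosen that link enough to make the regression informative? It varies by at most 20%, while length can vary sixfold, so in any group with an appreciable spread of lengths, length will dominate both variables. Replication speed, which is rate divided by gestation, then comes to roughly the bonus divided by the cycles per instruction. Length cancels, and organisms replicate at similar speeds without any selection for balance. Getting the same result in all 30 replicates would not help, since they share this arithmetic.

Instead, divide both variables by length and ask whether organisms with larger bonuses spend more cycles per instruction. Performing tasks itself costs cycles, so that relationship also needs a baseline. Run control populations with the same task rewards but with tournament winners chosen at random, and compare the within-group variance in replication speed, among groups with similar task diversity where possible. Lower variance under real tournaments than in those controls would support evolved balancing.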